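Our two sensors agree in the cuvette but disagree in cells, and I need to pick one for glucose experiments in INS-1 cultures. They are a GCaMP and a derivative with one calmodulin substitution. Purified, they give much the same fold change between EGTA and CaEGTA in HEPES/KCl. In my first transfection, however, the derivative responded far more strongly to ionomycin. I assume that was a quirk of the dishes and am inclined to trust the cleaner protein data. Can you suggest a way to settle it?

The cells may be right, because they contain magnesium and your cuvettes do not. Millimolar Mg²⁺ can raise a GCaMP's fluorescence floor severalfold and leave its ceiling alone. One substitution can remove much of that rise, giving an advantage your assay cannot see.

Test this by measuring both proteins, equally concentrated and at cytosolic pH, in calcium-free and saturating solutions with and without 1 mM free Mg²⁺. Account for EGTA binding. For each, find R, saturated over calcium-free fluorescence, and M, the baseline with magnesium over the baseline without. If baseline brightening explains the discrepancy, the derivative will have the smaller M, and its advantage in R will grow by Mparent/Mderivative. Repeat at 0.5 and 2 mM.

Base your choice on R with magnesium, after checking saturated brightness and measuring affinity in that same buffer, since resting activation also reduces responses. This explanation rests on a small family of sensors and may not fit yours. Confirm the choice in fresh, parallel INS-1 transfections using both glucose and ionomycin.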